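An easy first hurdle says little about a harder one. A trace of additive can stop a thawed protein's aggregates from growing, so that light scattering holds steady, although nearly all the protein is already insoluble. Preventing aggregation takes a far larger dose.

Likewise, cholesterol can carry fly larvae short of moulting hormone through one moult, probably using leftover enzyme activity. They then stall, and anyone scoring only that moult wrongly blames cholesterol supply. Both tests pass things that cannot finish the job.

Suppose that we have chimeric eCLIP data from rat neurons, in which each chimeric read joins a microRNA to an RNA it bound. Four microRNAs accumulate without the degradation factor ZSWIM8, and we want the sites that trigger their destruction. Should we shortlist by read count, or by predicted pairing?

Binding is the easy hurdle here, like the steady trace or single moult. Destruction usually also needs extensive pairing to the microRNA's 3′ region, which is probably why counts can favour ordinary targets in mouse data. Laboratories' results are mixed, and for rat eCLIP this remains a suspicion.

Take the second route, using chimeras to establish binding. Require a perfect match to the microRNA's 5′ seed, at most seven consecutive mismatches after it, six consecutive pairs within its last 13 nucleotides, and conservation of both paired segments. Rank by predicted binding energy of the 3′ region alone, and check that known triggers come near the top.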